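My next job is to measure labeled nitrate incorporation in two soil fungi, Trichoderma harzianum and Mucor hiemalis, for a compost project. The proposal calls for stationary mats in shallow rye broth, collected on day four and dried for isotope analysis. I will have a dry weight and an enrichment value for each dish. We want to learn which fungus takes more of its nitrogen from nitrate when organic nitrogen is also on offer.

Before I accept day four, I need to know what will be left in the broth by then. Phytophthora infestans, Phytophthora mirabilis and Pythium ultimum consume about half the free amino acids in shallow rye broth by 20% coverage. Almost none remain at 80%, yet biomass still rises. The two Phytophthora species also incorporate much more nitrate at that stage, while the Pythium does not, which can distort a comparison.

Those are oomycetes, and I cannot borrow their coverage figures for true fungi. They do give me good reason to check whether my growing mats have run through their amino acids.

1. I will make one broth batch, dispense 3.1 μl per mm² of dish and keep an uninoculated reference, expecting around 3 mM free amino acids.
2. For a pilot, I will start each dish from a single plug and harvest each fungus at several sizes, including about 20% coverage, as well as on day four.
3. I will deproteinize spent and reference broth with sulfosalicylic acid and measure free amino acids on an analyzer. Ninhydrin is cheaper, but it also responds to ammonium, which could hide a loss.
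4. If both fungi leave similar amounts on day four, and about half or more, the proposal can stand. Otherwise I will bring the more depleted fungus forward, or both if needed, aiming for about 1.5 mM.
5. In the real run, I will assay every dish, since a vigorous plug can put one ahead of schedule. With no established cutoff, I will try 40–70% remaining and discard cultures below that.
6. I will report each species' residual concentrations beside its enrichment.

These measurements will describe the broth without telling me whether the hyphae are starving. Nor is the approach proven better than a timed harvest. Still, our question depends on what food is available, so I will run the pilot before booking the isotope analysis.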